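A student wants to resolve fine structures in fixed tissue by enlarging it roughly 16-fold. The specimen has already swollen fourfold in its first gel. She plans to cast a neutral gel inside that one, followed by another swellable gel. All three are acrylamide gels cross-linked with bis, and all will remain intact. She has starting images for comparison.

Polymerized bis gels retain unreacted vinyl groups.

**Why is washing between castings insufficient?** These groups are attached, so they remain and can bond to the next network, potentially making expansion smaller or uneven.

**What should she do?** Before both later castings, she should gently agitate the gel in monomer-free water with 0.2% ammonium persulfate and 0.2% TEMED for 2.5 hours at 37 °C. Two 30-minute water washes follow, at 37 °C and then room temperature.

**How much will this help?** The gain is uncertain, so she should compare expansion and distortion with unquenched neighboring slices.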